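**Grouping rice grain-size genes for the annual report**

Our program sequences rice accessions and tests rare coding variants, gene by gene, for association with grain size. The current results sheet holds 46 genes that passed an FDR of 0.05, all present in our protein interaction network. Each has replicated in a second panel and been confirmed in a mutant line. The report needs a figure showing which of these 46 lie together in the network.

Gene selection for HotNet2 needs special care when weak tests leave only a few significant genes and the aim is to find others. In that setting, one admits genes up to an FDR of 0.5, with a minimum of 20. Here all 46 genes are already confirmed and only need grouping, so use the significant list as it stands.

1. Match the sheet's identifiers to the network's, because a naming mismatch can drop a gene.
2. Assign each of the 46 a heat of −log p, taking all p-values from the same analysis so that the scores are comparable.
3. Leave all other genes at zero, since unconfirmed candidates are outside the figure's purpose.
4. Run HotNet2 and save the output for all four δ values. No edge threshold is established as best, so the legend should say which groupings hold throughout.
5. Show genes that join no subnetwork alongside the figure. Their effects on grain size are established whether or not they have neighbors on the list.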